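A volunteer who has practised a repeating series of button presses hesitates when a new series replaces it. Within two or three repetitions, adaptation is under way. A score averaged across the entire block therefore probably understates the first disruption.

An antibody can conceal change too. If it recognises both the singly and doubly phosphorylated forms of a protein, a drug may deplete one and increase the other while the band hardly alters. In each case, components with different responses have been reported as one quantity.

**Worked case**

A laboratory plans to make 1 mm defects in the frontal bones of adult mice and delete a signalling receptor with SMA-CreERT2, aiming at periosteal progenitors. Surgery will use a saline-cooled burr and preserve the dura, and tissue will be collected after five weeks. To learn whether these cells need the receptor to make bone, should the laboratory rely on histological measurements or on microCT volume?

The intervention is aimed at one contributor, whereas the volume counts them all. Bone from targeted cells is like the first few button presses, and the scanner, like the antibody, accepts every source indiscriminately. No opposing change is needed: enough unaffected bone would make a substantial deficit look negligible, and the receptor would be dismissed. Here the components must be separated by position, instead of by time or molecular form.

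Histology is the safer choice. In parietal defects, the dural surface provides some 60% of new bone yet is poorly targeted by SMA-CreERT2, so pooled microCT can miss a true knockout effect. For frontal bone this is a suspicion, to be settled by measuring the shares and mapping recombination in injured reporters given the deletion tamoxifen schedule. Preserve both surfaces, section through the centre, and outline new bone separately above the old cortex, beyond the cut edge and beneath the inner cortex. Prespecify the labelled compartments for the primary genotype comparison.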